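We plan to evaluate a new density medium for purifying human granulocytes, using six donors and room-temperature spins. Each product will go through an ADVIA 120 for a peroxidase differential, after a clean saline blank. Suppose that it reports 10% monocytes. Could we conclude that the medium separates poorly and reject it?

Carryover is the usual suspect, but your clean blank deals with that. Notice instead that the procedure being judged can alter the signal used to judge it. Whatever loses its label can seem to have disappeared. An actin-stabilising drug, for unknown reasons, leaves stretches of cultured axons without the protein spectrin, so selecting by that stain misses axon that is still there.

Your label is myeloperoxidase, which neutrophils release during density separation. Some then register as monocytes, even in highly pure granulocytes, so you could reject a good medium.

That reading alone therefore can't establish contamination. Keep the baso-channel total, which rests on unaffected nuclear features, and check whether that channel's polymorphonuclear fraction exceeds the reported neutrophils plus eosinophils, as it should if cells have drifted. Then measure monocytes by flow cytometry with lineage markers, and judge the medium on that figure.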